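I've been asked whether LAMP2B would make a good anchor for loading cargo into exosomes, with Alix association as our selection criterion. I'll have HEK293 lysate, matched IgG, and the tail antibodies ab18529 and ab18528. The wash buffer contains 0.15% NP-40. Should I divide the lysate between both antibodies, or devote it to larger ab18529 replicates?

I needn't fret about harsh washing, since this detergent level is gentle enough to retain Alix in LAMP2 pulldowns.

What bothers me is letting one antibody vouch for which of several near-identical proteins I've caught. If it also collects a sibling, the sibling's companions arrive every time, and replication only makes the mistake more convincing. Here the sibling is LAMP2A, which associates with Alix and CD63. I could end up choosing an anchor for a property that belongs to another isoform.

So I'll divide the lysate. The nominally LAMP2B-specific ab18529 can bring down substantial LAMP2A, probably through cross-reaction, although the evidence comes from just one cell line. I'll precipitate equal portions with each antibody and IgG, then probe every eluate for both isoforms and Alix. LAMP2A in the ab18529 eluate will mean that capture is mixed. Before recommending LAMP2B, I'll repeat in cells with exon 9A knocked out, confirm that LAMP2B and Alix remain in the input, and see whether Alix still comes down.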